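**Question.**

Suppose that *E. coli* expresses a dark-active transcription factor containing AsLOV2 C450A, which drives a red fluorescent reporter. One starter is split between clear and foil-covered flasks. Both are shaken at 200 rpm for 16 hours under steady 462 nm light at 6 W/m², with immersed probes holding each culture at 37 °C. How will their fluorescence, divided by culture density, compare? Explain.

**Model answer.** Lamp heating is the obvious concern, but the probes keep both liquids at the same temperature.

More important is that a prediction of equal output would treat a slightly altered sensor as an absent one. Something nominally stopped often continues at a reduced level, and that fraction matters when the input is large. People told to stop deliberately correcting their aim in a reaching test probably still do so a little, enough to be mistaken for unconscious learning.

Here the mutation removes the cysteine that bonds to the flavin in light, but the flavin still absorbs, and the flask receives about 350 kJ/m². Any surviving response would push this dark-active protein toward off. Someone who thought it blind would wrongly blame the decline on damaged cells or a bleached reporter.

That argument only raises the possibility. It is a known property of these hybrids that such an exposure switches them strongly despite shaking, probably because photoreduced flavin produces a lit-like shape. C450A can be trusted for brief handling, but the clear flask should be much dimmer than the covered one. Tenfold or more is a first estimate, borrowed from the hybrids' response to heat. To confirm switching, check that the lit hybrid approaches a factor-free strain while the insert-free factor stays high.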